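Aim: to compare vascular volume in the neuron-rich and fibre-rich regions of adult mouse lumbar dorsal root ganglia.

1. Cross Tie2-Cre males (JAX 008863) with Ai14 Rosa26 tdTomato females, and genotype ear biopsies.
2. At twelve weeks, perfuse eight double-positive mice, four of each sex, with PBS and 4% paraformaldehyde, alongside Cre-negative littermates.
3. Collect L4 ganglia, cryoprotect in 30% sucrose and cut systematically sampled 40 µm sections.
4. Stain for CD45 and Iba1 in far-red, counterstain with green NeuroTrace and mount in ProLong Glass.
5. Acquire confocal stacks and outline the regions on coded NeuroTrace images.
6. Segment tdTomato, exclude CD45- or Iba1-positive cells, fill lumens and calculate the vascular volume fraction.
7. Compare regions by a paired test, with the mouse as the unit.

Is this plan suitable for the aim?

Red fluorescence here marks any cell that once expressed Cre, or descended from one that did, so we need to ask what besides endothelium will glow. Tie2-Cre also labels blood lineages, including many resident macrophages. These are plentiful around ganglion neurons, so even with equal vascular volumes, raw tdTomato could make the neuron-rich region look better supplied. However, the plan removes CD45- or Iba1-positive cells before measuring. Sharing the far-red channel is fine because either marker means exclusion, and perfusion clears most circulating cells.

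Could that exclusion erase real vessels? Macrophages lie closely against ganglion capillaries, so some boundary voxels will overlap. Still, confocal stacks let us distinguish a continuous tube from a cell sitting on it, and the remaining edge error should be modest. Antibody penetration is normally workable in 40 µm cryosections, and a failure would be apparent as fading far-red staining in the middle of each stack.

We should also consider signal from the neurons themselves. Lipofuscin is limited at twelve weeks and is much dimmer than Ai14, and Cre-negative littermates show that background. Germline recombination could turn everything red, but passing Cre through the father reduces that risk, and it would be unmistakable. Occasional labelled neurons would be recognisable as round, NeuroTrace-positive bodies. NeuroTrace also lets us draw the regions independently of the vessels we are measuring.

Finally, the reporter marks vessel walls, so counting red voxels alone would underrepresent wide vessels. Filling lumens deals with that. Vessels may run lengthwise among fibres and loop around cell bodies, but a three-dimensional volume fraction is much less sensitive to orientation than profile counts. Fixation and mounting may alter absolute dimensions, although comparing regions within the same sections should cancel much of the effect.

I would go ahead as planned. I am fairly confident that the design suits the aim, since the main risk, counting labelled immune cells as vessels, is already addressed, and the remaining errors seem unlikely to create a substantial regional difference.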